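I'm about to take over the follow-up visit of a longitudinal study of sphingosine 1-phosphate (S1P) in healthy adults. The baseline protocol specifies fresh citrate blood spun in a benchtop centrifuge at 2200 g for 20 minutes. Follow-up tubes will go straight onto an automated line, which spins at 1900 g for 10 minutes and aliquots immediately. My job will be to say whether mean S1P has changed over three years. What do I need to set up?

I should run several donors' fresh blood through both protocols before comparing visits, and measure platelets as well as S1P in every portion.

My instinct says that the shorter spin will read higher, making any decline real. But healthy citrate plasma reads a little higher after a long, hard spin than after a moderate one that gets most platelets out. The switch alone could imitate a decline. Other labs get mixed results, so our own pairs must settle the direction.

If the line leaves lots of platelets, I'll try re-spinning its separated plasma at 15,000 g for 10 minutes before freezing, then redo the pairs. If it leaves few, I'll keep its setting.

With the citrate dilution corrected identically on both sides, I'll calculate factor = exp(mean(ln(new/reference))), where new is each donor's result under the final follow-up protocol and reference is the benchtop result. Whichever side of one the factor falls, I'll multiply the baseline mean by it and judge the follow-up mean against that.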